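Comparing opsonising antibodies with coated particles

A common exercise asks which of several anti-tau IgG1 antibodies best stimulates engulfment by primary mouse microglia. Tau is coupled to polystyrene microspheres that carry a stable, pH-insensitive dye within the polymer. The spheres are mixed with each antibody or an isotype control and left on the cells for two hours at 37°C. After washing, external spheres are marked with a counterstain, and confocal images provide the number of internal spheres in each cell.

The interpretation of any engulfment assay depends on whether the cell can destroy the thing being measured. Where microglia are continuously fed low-dose insoluble tau and the protein is then immunostained, it can. Fcγ receptor engagement promotes lysosomal clearance, so an effective antibody may reduce staining while an effectorless one increases it. Such assays are scored by tau lowering, with controls to confirm the direction.

Here the measured object is a plastic sphere. Lysosomes may strip its tau coat, but the polymer and its dye remain countable. The count therefore records cumulative engulfment, and the conventional reading applies: more internal spheres indicate a better opsonin.

Exclude counterstained spheres, and divide the remaining number by the number of viable cells. Divide this value by that of the isotype control at the same antibody concentration and sphere-to-cell ratio. Repeat across concentrations in three independent preparations, and rank from the highest ratio downward. Report the percentage of cells containing a sphere alongside it. The resulting order describes particle engulfment and makes no claim about subsequent tau digestion.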